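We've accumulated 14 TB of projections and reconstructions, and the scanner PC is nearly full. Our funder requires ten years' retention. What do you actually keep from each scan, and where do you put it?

Keep the raw projections and everything needed to reconstruct them, and put them in your institution's managed archive, with a second copy elsewhere. Most reconstructions can then go, since they can be regenerated and often take up most of the space.

For each scan, I'd save the projections, flat and dark fields, geometry and acquisition logs, reconstruction settings and software version. Add segmentations, scripts, results, a preview image and a short text file describing the specimen and its preparation. Also keep one cropped, losslessly compressed reconstruction for anything published or manually segmented, because the vendor's software may not run in ten years. For the same reason, export proprietary projections from important scans as TIFF or HDF5. Trial reconstructions, duplicates and failed scans can usually be deleted, once you've checked the funder's wording and asked their owners.

Ask research IT or the library about tape or cold storage, which is often subsidised and will outlast your grant. Size the request for 14 TB plus your annual growth. If they have nothing suitable, deep archive cloud storage costs roughly US$12–25 per TB per year, although retrieval costs extra, and it should sit under an institutional account. A RAID NAS is good for active projects but needs its own backup and replacing about every five years. Published datasets can go to the BioImage Archive, MorphoSource or Zenodo, depending on subject and size. Human data need approved storage.

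To free the scanner this week, copy the oldest projects to a server or two large drives, verify checksums, and reconstruct a couple of scans from the copies before deleting anything. Bundle each scan into one archive file, as tape and cloud handle thousands of small files badly.

From then on, transfer scans nightly, clear verified ones after 30 days, and test a restore yearly. Keep an index of scan ID, owner, grant, location and disposal date, noting that the ten years often starts at publication or grant end.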